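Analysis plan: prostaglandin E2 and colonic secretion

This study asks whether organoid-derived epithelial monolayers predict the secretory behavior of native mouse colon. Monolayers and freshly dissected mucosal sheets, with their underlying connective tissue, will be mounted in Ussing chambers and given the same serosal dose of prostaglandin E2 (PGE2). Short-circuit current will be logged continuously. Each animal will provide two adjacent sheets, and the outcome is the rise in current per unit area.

Comparing monolayers with untreated mucosa could mistake prior stimulation for insensitivity. Cells beneath the epithelium make prostaglandins, and if these already drive the response near its ceiling, added PGE2 will do little. The primary comparison will therefore be between sheets with and without their own production.

One sheet per animal will receive the cyclooxygenase inhibitor indomethacin, which leaves PGE2 receptors available. Its partner will receive vehicle for the same period. Pilot incubations will be lengthened until any gain in response levels off.

For each sheet, the response is the current at a prespecified time after PGE2 minus the current just before it. We will report the mean within-animal difference, indomethacin minus vehicle, with its confidence interval.

A larger response after indomethacin, together with a lower starting current, will support occlusion by endogenous prostaglandins. Without recovery, we will examine incomplete inhibition, drug access, opposing neural input, and changes acquired in culture. Saturation will remain an inference, and because release varies with tissue handling, we will retest it if the dissection changes.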